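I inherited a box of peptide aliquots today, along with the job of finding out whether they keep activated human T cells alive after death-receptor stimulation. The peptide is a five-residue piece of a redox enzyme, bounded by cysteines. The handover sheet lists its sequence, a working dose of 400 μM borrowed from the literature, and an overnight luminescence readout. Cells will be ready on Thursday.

The sequence alone doesn't tell me whether I have the published molecule. I need the certificate and the original methods. Ac- and -NH2 would mean capped ends, which can protect. H- and -OH would mean free ends, and with terminal cysteines I should then expect 400 μM to harm the cells. In that case I'll order acetylated, amidated material.

The toxic threshold isn't established, so Thursday's plate becomes peptide alone, overnight, at 10 to 600 μM. I'll calculate 100 × (treated − blank)/(untreated − blank) and take forward only doses scoring around 90 or better.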